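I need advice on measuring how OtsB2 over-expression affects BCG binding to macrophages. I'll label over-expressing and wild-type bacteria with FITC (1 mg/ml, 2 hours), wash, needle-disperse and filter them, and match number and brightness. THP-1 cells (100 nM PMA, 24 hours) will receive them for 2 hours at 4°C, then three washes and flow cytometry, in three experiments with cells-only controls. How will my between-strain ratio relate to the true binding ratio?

Cytometric binding assays work most simply with single, stably labelled particles and cells in suspension. BCG is waxy and prone to clumping, while differentiated THP-1 cells are adherent, so the question is whether these departures affect the strains unequally.

The bacterial preparation comes first. Clumps would make one binding event count as several, and FITC could modify surface proteins or leach from the envelope onto macrophages, a background that cells-only controls would miss. However, dispersal, filtration and matched brightness remove most of the scope for unequal signal per particle. FITC is largely covalently bound after thorough washing, and cold slows the transfer of residual dye. Background equal to the wild-type signal would turn a true ratio of 0.5 into 0.75, but a more plausible level of roughly a tenth would give only 0.55. Cells exposed to the final bacterial supernatant would provide a simple check.

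Harvesting matters because at 4°C the bacteria remain outside the cells. Trypsin could strip them off, and rewarming would permit uptake. With gentle, cold, enzyme-free lifting, losses should be modest, and an equal fractional loss cancels in the ratio. Appreciable bias would require one strain to detach preferentially, which nothing here suggests.

THP-1 cells also differ from primary macrophages in receptor abundance. This could change the effect size if OtsB2 acts through a poorly expressed receptor, but both strains meet the same cells, which carry relevant receptors such as CR3. It limits generalisation without distorting the comparison within this model.

The measured ratio should therefore approximate the true ratio of cold, wash-resistant binding to THP-1 cells, with at most a modest pull towards one. It should be calculated within each experiment from the arithmetic mean fluorescence of all single macrophages, after subtracting the cells-only mean and without quenching. A ratio of percentages positive will understate the difference once many cells carry several bacteria.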